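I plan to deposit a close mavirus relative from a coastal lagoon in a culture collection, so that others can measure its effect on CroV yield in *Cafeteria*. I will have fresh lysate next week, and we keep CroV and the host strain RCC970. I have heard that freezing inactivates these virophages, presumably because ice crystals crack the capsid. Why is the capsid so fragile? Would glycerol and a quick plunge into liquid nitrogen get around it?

You heard correctly: free particles lose all infectivity on freezing and thawing. Ice damage is plausible, but it is a guess, and a loss of infectivity does not tell you which part of the particle failed. Glycerol and fast cooling might help or might do nothing, so I would not stake the deposit on them. Close mavirus relatives can instead be stored as DNA integrated in living cells.

1. Pass the fresh lysate through a 0.22 µm filter twice to remove CroV. If the titre is low, amplify first, as in step 6.
2. Add the filtrate to RCC970, which has no CroV-inducible virophages of its own. Leave CroV out.
3. Give integration a week, moving 1 mL into 20 mL of fresh medium every second day.
4. Choose cultures with 0.1–0.3 virophage copies per host genome by qPCR, which makes multiple insertions in one cell unlikely. Dilute to 0.3 cells per 200 µL well and grow for a week. Screen for the virophage polymerase B gene, and cryopreserve positive clones.
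5. Thaw and regrow a clone, then add CroV at a multiplicity of infection (MOI) of 0.01–0.1. Filter twice once at least 90% of the cells are dead.
6. Expect a low yield, and amplify once in unmodified RCC970, with virophage at MOI 0.01 or less and CroV at MOI 0.1. Filter again, refrigerate at 4 °C, and aim to use it within two weeks.
7. Run this recovery in replicate, alongside unmodified cells given CroV alone. Check that the product multiplies only when CroV is present, and sequence it.

Maintain the live isolate until that test passes. Ask the curator to repeat it occasionally, as years in storage could affect recovery. Start the integration next week, and make the verified carrier clones your deposit.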